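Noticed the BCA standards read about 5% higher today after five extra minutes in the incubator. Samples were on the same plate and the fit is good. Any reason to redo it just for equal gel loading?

No, there's no reason to redo it. BCA colour keeps developing with time, so a 5% rise after five extra minutes is expected. Your samples had the same extra time as the standards, so the effect essentially cancels.

Use today's curve to calculate the concentrations and load as planned. Provided the samples fall within the standard range and their replicates agree, that's plenty accurate for equal gel loading.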